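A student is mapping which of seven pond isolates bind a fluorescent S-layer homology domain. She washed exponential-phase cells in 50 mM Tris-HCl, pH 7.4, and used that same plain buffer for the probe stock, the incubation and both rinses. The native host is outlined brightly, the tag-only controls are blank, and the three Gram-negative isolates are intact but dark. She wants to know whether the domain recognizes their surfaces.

A cell glows when a ligand is present, reachable and able to hold the probe through rinsing. EDTA, often added to improve access, can also release lipopolysaccharide and disrupt S-layers. A dark treated cell may therefore have lost its ligand, so every treated species needs an untreated comparison.

These cells met only Tris buffer, with no chelator, so they already provide the untreated measurement. It follows that ordinary scoring applies. Match fluorescence to intact cells in phase contrast, compare with the tag-only control, and report no detectable surface binding to those three strains.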